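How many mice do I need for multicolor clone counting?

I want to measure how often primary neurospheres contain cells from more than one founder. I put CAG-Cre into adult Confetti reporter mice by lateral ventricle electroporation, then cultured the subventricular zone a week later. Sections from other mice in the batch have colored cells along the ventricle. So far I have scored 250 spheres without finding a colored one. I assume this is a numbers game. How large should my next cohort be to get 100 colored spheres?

Best answer: A colored lining with colorless spheres comes about because the delivery route chooses the cells. In adult mice, ventricular electroporation predominantly labels the ependymal layer, while spheres grow from a lineage that it barely touches. Swapping CAG for GFAP or Nestin, or waiting eight weeks, will not fix that.

Your count gives an approximate 95% upper limit of 3/250, or 1.2%, ignoring mouse-to-mouse variation. Do not budget with that number, since the real fraction may be zero. Rare late contributions remain possible, as the evidence is thin, but they will not supply your experiment.

Breed GFAP-CreERT2 into the reporter and administer tamoxifen, which will also color some deeper astrocytes. Try three or so mice, which also checks that you can detect Confetti colors in spheres. Apply a predetermined size threshold, tally 5-10-cell clumps separately, and make sure that colored spheres survive passaging. Then take the colored fraction, p, and the total yield per mouse, S, and use 100/(p × S) animals.

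If you only care about mixing in the dish and can use passaged cultures, simply transfect sphere cells.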